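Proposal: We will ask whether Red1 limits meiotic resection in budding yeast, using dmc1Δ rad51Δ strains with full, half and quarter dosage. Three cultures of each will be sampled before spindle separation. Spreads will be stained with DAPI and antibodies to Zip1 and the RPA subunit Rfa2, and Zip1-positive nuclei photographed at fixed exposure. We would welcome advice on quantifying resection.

Review: The familiar objection is that quarter-dose cells fail to arrest, but early sampling and Zip1 selection answer it.

My concern is that the stain responds to more than the structure you care about. Summing such a signal credits the target with every other contribution, and an ordinary blank does not reveal the excess. Mouse telomere measurements suffer from this: chromosome-end fragments include long stretches of non-telomeric DNA, so treating the whole fragment as telomere makes short telomeres look long.

Your spreads can contain, besides RPA on resected DNA, large RPA clumps in DAPI-poor regions. Their nature is unknown, but their frequency rises as Red1 falls. A sum would thus err in favour of your hypothesis, and getting the expected trend would not validate it.

Please avoid whole-nucleus Rfa2 as your measure, because clumps are frequent even in rad50S cells, where breaks form without resection. Add a rad50S version of each genotype, choose area and DAPI cutoffs from those images, and apply them blind. Report clump frequency in at least 100 nuclei per strain. Keeping clump-bearing nuclei, measure foci and tracks outside clumps, within a chromatin mask whose holes remain unfilled. This correction is unvalidated, so check that rad50S signal approaches baseline, and base tract-length conclusions on a hotspot Southern blot.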